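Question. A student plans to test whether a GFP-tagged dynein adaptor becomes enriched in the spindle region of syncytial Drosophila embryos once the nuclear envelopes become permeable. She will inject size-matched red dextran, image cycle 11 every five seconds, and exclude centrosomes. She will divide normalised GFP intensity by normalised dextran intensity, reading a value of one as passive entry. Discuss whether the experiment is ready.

Model answer. Nothing in the design tests whether the reference is neutral. When a reference already shows the effect of interest, comparison cancels the shared portion. For example, malaria parasites engineered for conditional depletion of a transport protein can have poor transport even before depletion, possibly from incomplete expression. The protein seems unimportant, and the shared defect shows only against the unmodified parent.

Here, any concentration of dextran around the spindle would depress the ratio, and a recruited adaptor could be classed as passive.

There are specific grounds for suspicion. In C. elegans embryos, dextrans of different sizes accumulate in the spindle region almost simultaneously after envelope breakdown, but polyethylene glycol (PEG) does not. The mechanism is unknown, so flies need their own pilot, varying chemistry before size. She should image nonreactive rhodamine-PEG, initially 20–40 kDa, and compare it with dextran and free GFP in separate embryos. A suitable tracer should stay outside intact nuclei, then plateau near the cytoplasmic level in agreement with GFP. She should adopt PEG if it passes, and otherwise try another dye or polymer.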